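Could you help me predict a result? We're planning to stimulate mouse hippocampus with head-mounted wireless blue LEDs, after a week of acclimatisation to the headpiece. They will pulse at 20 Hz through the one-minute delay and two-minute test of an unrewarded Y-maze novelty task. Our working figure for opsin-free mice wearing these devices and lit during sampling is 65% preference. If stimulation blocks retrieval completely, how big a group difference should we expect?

Most people would ask about the headpiece's weight, but your working figure already applies to mice wearing it.

I'd look instead at what is being done to the controls during scoring. A reference with activity of its own takes that much away from the apparent effect. People studying RNA splicing get caught when their supposedly neutral sequence suppresses a splice site, making true suppressors seem to do nothing. Your flashing LED could similarly lower preference in both groups, and you would wrongly decide that retrieval survives stimulation.

With fibre-delivered light, opsin-free mice can drop to chance under delay-plus-test illumination despite performing normally after sample-phase illumination. Visual distraction is the probable reason, so I suspect your LEDs too, though that needs testing.

Budget for controls at 50–55%, and hence a difference of zero to five points instead of fifteen. Cover the device, then pilot opsin-free wearers with it off, on during sampling, and on during delay and test. Commit the cohort only if that last group clearly beats chance, and base your numbers on its mean.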